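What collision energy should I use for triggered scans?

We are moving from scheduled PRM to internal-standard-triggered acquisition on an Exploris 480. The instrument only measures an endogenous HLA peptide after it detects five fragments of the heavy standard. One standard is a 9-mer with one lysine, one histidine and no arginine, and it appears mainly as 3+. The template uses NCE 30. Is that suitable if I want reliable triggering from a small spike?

Best answer: Peptides with more charges than Arg, Lys and His residues often fragment at very low energy, probably because the spare proton promotes backbone cleavage. Yours has three charges and two such residues, so try the mid-teens. That is half your template value and possibly ten units below the 2+ optimum. Needing five fragments is no reason to stay in the twenties, since several can already be abundant lower down. Peptides vary, so infuse the standard, sweep NCE 4 to 42 in twos, and maximize the fifth strongest fragment's absolute intensity, counting only fragments of three or more residues.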